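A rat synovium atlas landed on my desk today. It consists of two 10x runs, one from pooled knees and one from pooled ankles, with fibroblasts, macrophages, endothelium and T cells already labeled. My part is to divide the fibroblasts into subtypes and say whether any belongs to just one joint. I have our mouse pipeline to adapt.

Each joint is also a library, so a technical shift could masquerade as a subtype. In mouse data I would exclude Cmss1 and Cdk8 along with Gm42418 and Malat1, because they can climb library-wide and slip past standard filters. Those names may not transfer to rat, but the search does. Before isolating fibroblasts, I'll compare runs within every lineage and list genes moving over twofold, the same way, in all four. Coherent programs stay. Unrelated strays come out of the variable features before PCA, and I'll see which subtypes persist.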